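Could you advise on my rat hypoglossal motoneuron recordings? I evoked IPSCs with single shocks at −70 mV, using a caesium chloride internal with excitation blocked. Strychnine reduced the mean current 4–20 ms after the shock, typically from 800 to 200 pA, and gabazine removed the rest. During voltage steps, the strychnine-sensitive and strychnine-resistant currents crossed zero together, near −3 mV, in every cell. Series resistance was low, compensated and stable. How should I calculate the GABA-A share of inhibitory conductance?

Divide the current remaining in strychnine by the control current, using the recordings you already have at −70 mV. For your typical cell, 200/800 gives a GABA-A share of 25%, leaving 75% for glycine.

This calculation becomes misleading when the two components have different driving forces. In some neurons they reverse 10–15 mV apart, and as far as roughly 30 mV negative to the chloride prediction, despite dialysis. Holding near one reversal then conceals that component, and each cell needs separate current-voltage curves and slope conductances.

Laboratories disagree about whether such a gap appears, so the deciding check is where your own currents cross zero. Yours do so together at −3 mV. Both therefore have a driving force of −67 mV, which cancels in the ratio, and you need no further recordings.

Apply the same baseline subtraction and averaging window to both conditions, calculate the fraction within each motoneuron, and then summarize across cells. Give the shared reversal, the single-shock stimulus and the 4–20 ms window in your methods.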